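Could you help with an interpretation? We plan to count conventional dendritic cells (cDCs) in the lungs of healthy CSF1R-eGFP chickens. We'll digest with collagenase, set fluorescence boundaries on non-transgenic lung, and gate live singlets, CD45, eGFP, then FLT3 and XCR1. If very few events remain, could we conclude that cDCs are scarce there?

Most people would worry about mistaking lung autofluorescence for signal, but your non-transgenic control covers that.

My concern is that a genetic tool is assumed to work in every target cell. Coverage can vary with place and time, and any shortfall makes a population seem less important. In flies, a death gene that removes nearly all targeted neurons by adulthood leaves much of their material during development, possibly masking their influence on neighbours. Any cDCs that your transgene misses would likewise be overlooked, exaggerating their scarcity.

In spleen, about a fifth of cDCs are eGFP-negative or low despite undiminished surface CSF1R, for unknown reasons. In lung, this is only a suspicion. Plot FLT3 against XCR1 on all live CD45-positive singlets, with spleen alongside. Validate the lung's FLT3-high XCR1-positive cluster as MHCII-high and negative for MRC1L-B, CD3 and Bu-1. Count all of it, and only then ask what fraction is green.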